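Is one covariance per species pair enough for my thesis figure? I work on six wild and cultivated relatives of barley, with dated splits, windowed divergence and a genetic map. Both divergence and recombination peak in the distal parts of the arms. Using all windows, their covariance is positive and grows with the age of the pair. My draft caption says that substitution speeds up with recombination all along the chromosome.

Hold that caption until you have run the middle half by itself. Your distal windows are high in both variables, so they can dominate the calculation. Dropping them may do more than shrink the effect. It can flip it.

Overlay the divergence tracks to see whether the distal rise steepens with age. Then make two panels of covariance against split time, one for all windows and one for the middle half. Try a few boundaries near where the rise starts. Half of each slope estimates the covariance between substitution rate and recombination. Stay with covariance, because the growing spread of divergence distorts correlations. For error bars, use a block bootstrap with draws shared among pairs.

If the second panel goes below zero and keeps dropping, your caption is backwards for the interior. That would fit stronger purifying selection where recombination is higher, though differences in mutation rate remain possible. Other groups' findings are mixed and barley may not flip, so try all seven chromosomes and show both panels.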